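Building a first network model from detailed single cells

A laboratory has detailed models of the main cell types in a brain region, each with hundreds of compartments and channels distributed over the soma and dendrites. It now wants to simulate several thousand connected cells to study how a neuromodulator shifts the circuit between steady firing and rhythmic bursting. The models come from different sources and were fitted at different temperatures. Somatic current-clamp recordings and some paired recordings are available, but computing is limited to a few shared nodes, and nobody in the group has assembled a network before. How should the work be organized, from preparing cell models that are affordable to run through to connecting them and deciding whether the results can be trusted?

I would reduce each cell type to a cheap model, validate it alone, and build up through pairs to a small network before attempting thousands. First decide what you will measure, such as burst frequency and synchrony, because that determines what the reductions must preserve.

Bring the models into one simulator, such as NEURON, and reproduce their published behavior. Then move them to a common temperature, using measured Q10 values where possible and 2 to 3 for gating otherwise. Reconcile reversal potentials and junction potential corrections, and recheck against your recordings.

Aim for 5 to 20 compartments per cell, keeping the soma, spike initiation zone and active dendrites separate, since bursting often depends on their coupling. Collapsing an excitable tree can shorten it enough to remove steady firing or bursting, depending on the cell type. If a mode disappears, try restoring the distance with one long, thin, active compartment between soma and dendrites. Tune its length at that model's axial resistivity against every firing mode of the full cell, since too much length can also remove bursting. Neuron_Reduce can simplify the trees, and BluePyOpt can refit input resistance, firing rate curves, adaptation and bursts. Hold some recordings back for testing, and compare dendritic synaptic responses with the full models. Represent the modulator as graded changes in its known targets. Adaptive integrate-and-fire cells are a cheaper option for populations it does not directly affect.

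Fit synaptic amplitude, kinetics and short-term plasticity to the paired recordings, taking missing values and connection probabilities from the literature. NetPyNE suits beginners because it handles wiring and parallel runs, and adapting a published network will save time. Start with 100 to 200 cells, with varied parameters and independent background noise, since identical cells synchronize too easily. When scaling up, keep total input per cell comparable. Save spikes and a few voltage traces, and time one simulated second before budgeting your sweeps.

Trust the transition if it survives five to ten random seeds, a halved time step, a larger network and changes of around 20% in uncertain parameters. It should also predict something you did not fit, such as a blocker's effect. Finally, apply the modulator to intrinsic and synaptic targets separately to learn which drives the rhythm.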